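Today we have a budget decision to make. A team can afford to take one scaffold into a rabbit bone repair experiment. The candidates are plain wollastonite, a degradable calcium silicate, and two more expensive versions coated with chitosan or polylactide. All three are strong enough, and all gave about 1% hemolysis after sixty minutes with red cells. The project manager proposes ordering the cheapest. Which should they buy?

They should hold the order, because choosing on price assumes that the candidates treat cells equally well. Wollastonite continues to release ions long after sixty minutes. Within a day, one reactive scaffold may destroy a substantial fraction of the cells while another spares nearly all of them.

Have the team run each candidate for 1 hour and for 24 hours at 37 °C, in separate triplicate tubes with identical mass, volume and buffer. Both durations need their own saline negative, water-lysed positive and scaffold-only blanks, since cells age and ceramics shed debris. After two spins, they should read the supernatant at 541 nm, subtracting the 700 nm value and the blank. Percent lysis is 100 × (sample − negative)/(positive − negative), using controls of the same age.

The 24-hour ranking is what belongs in the purchasing decision. If the candidates still match, price can settle it. Evidence for this delayed effect is narrow, and sealed tubes probably overstate injury in an animal, so a high value calls for follow-up before any surgery is booked.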